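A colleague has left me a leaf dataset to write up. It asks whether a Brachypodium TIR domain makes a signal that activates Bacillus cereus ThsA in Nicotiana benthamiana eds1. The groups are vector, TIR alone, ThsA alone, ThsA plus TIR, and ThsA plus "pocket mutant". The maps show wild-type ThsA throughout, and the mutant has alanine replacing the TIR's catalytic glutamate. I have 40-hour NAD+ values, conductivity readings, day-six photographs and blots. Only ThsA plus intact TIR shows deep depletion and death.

The label makes me ask which pocket was changed. Mutations in ThsA's SLOG pocket can spoil a negative control, because that domain seems to restrain the NADase as well as bind the signal. Here, though, the maps show that ThsA is wild type wherever it appears. The substitution is in the producer's active site, so ThsA's restraint is untouched. This is the standard control for signal dependence, and I can analyse it as planned.

1. I will divide each NAD+ value by its tissue mass and express it relative to the vector patch on the same leaf. Discs from one plant will be averaged within each treatment, so that plants are my replicates.
2. I will read the blots to confirm that the two TIR proteins accumulated similarly and that ThsA levels are comparable.
3. I will make the main comparison between ThsA with intact TIR and ThsA with mutant TIR. For each plant, the fractional depletion is one minus the first NAD+ value divided by the second. I will report the mean and its confidence interval.
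4. I will plot the single-construct groups beside these. TIR alone shows how much NAD+ the producer consumes directly, while ThsA alone shows the reporter's resting activity. A mild drop with ThsA alone is expected and should resemble the mutant-TIR group.
5. I will plot conductivity over time and score the photographs with the labels hidden. Death gets its own panel, because tissue can lose some NAD+ and survive.

If those routine steps bear out the pattern, I will write that this TIR activates ThsA in a manner requiring its catalytic glutamate, consistent with production of a signal that ThsA recognises. Naming the molecule would take chemical analysis. The existing controls answer the question I was given, so I can start on the figure without further infiltrations.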